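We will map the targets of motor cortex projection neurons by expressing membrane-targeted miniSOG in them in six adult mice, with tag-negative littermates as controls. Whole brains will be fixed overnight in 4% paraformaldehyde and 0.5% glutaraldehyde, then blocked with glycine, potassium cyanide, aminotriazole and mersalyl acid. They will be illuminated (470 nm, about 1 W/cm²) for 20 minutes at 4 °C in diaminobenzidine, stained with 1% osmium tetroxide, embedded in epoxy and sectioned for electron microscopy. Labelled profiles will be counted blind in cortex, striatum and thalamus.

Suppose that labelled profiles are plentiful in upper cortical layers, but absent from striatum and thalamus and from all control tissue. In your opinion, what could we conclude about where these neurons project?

A labelled profile requires miniSOG, blue light, oxygen and diaminobenzidine to meet in the same place, followed by osmium to make the polymer electron dense. Here the brain stays intact through all of these steps, so each external ingredient must arrive from its surface.

Light at 470 nm is strongly scattered and absorbed by brain, fading substantially within a few hundred micrometres. Aldehyde fixation adds opacity, and the brown polymer formed near the surface further shades what lies beneath. Diaminobenzidine diffuses slowly through cross-linked tissue, roughly tens to hundreds of micrometres on this timescale in the cold, while oxygen is consumed by the photoreaction itself. Osmium reacts with lipids as it enters, and an ordinary immersion stains only the outer few hundred micrometres well. Striatum lies over a millimetre down, beneath myelinated white matter, and thalamus roughly three millimetres down. The shortfall is therefore large, and any one of these limits could erase deep labelling.

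The other treatments could conceivably damage the tag or create background. However, miniSOG tolerates aldehyde fixation, glycine quenches residual aldehydes, and cyanide, aminotriazole and mersalyl suppress endogenous diaminobenzidine oxidation. Positive cortex with clean controls shows that this chemistry works near the surface. The controls cannot reveal false negatives at depth, because they would be blank either way.

The result would show only that tagged neurons have processes in superficial cortex, and many of these could be apical dendrites. It would say nothing about whether they project to striatum or thalamus, both established motor cortex targets, because this protocol would leave those regions blank regardless. The brains should be perfusion-fixed and cut into roughly 50–100 µm vibratome sections before blocking, photo-oxidation in oxygenated diaminobenzidine and osmication. Labelled deep-layer cell bodies and descending axons would then provide internal positive controls.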